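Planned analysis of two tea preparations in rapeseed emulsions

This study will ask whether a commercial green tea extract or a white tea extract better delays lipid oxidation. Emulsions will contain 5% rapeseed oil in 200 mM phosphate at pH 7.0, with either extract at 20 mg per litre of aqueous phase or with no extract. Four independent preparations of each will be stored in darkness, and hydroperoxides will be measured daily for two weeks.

The aqueous phase contains a concentrated buffer and very little extract, so all three treatments will share the same starting pH. Extract acidity confounds a comparison when it overwhelms the water's buffering. That happens in milk-free margarine, where a commercial green tea extract at roughly 10 g per litre of water lowers pH by more than three units.

Here, even a powder consisting entirely of citric acid would supply well under one millimole of acid equivalents per litre, against 200 millimoles of phosphate within its buffering range. The margin holds whether an extract's acids are native, added or formed in processing. The extract-free emulsion is therefore the appropriate reference as it stands.

The outcome will be the area under each hydroperoxide curve over fourteen days, with the independently prepared emulsion as the unit of analysis. We will compare treatments by one-way analysis of variance, report Tukey intervals for the pairwise differences, and rank the extracts by their reduction in area relative to the ordinary blank.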